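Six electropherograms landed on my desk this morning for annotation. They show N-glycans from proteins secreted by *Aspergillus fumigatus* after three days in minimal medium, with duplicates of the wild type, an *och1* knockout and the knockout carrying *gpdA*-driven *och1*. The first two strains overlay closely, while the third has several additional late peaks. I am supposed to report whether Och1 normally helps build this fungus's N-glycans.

Traces like these arise when an enzyme works but the culture conditions leave its gene largely unused. The wild type then has no product to lose, while a constitutive promoter supplies it regardless. That is my likely explanation, and I can test it.

I'll request all three strains in Sabouraud broth, where wild-type Och1 products should appear, beside minimal medium for three days at 37 °C. Shared batches and uninoculated blanks will cover background. I'll credit Och1 with wild-type peaks that are absent from knockout and blank and recovered by complementation.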